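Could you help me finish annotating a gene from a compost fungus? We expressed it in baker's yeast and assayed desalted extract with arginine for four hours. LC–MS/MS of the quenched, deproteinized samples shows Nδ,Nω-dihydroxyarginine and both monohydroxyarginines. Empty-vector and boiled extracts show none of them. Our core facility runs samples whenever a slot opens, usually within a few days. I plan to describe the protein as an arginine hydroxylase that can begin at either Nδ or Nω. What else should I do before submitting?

That annotation could credit the enzyme with a first step it never performs. Dihydroxyarginine can fall back to monohydroxyarginine spontaneously, so a strictly ordered enzyme could give you both isomers after days in a queue. You would also underreport the dihydroxy product. Neither control addresses this, since neither ever held that compound.

Here is what I would do.

1. Book instrument time and repeat the assay, including some very early samples. Quench, remove protein, add an internal standard and inject, keeping the wait brief and identical.
2. Have the facility confirm fragments specific to each isomer using standards. The two may elute together, and their sum won't answer your question.
3. Leave those very supernatants capped at room temperature. Have them measured again later that day, the next day and a week on. Give this priority if instrument time is scarce.
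4. Normalize to the internal standard and see which isomer climbs while dihydroxyarginine drops. That isomer is being formed without your protein.
5. Work out whether it forms quickly enough to matter. Using calibrated concentrations, fit the dihydroxy loss to D(t) = D₀exp(−kt). Divide each isomer's gain by the dihydroxy loss to get f. Compare the amount in fresh samples with f·k·∫D dt, integrated over the assay and workup. If you have clearly more, suspect a second source. Treat this as approximate, because decay in active extract may differ.
6. Give the extract each monohydroxyarginine in turn, with matching empty-vector controls, and see which yields dihydroxyarginine. Also check the early samples, where a decay product should lag behind its parent.

If Nδ comes first and decay explains the Nω isomer, propose an ordered Nδ-then-Nω hydroxylase and describe free Nω-hydroxyarginine as probable breakdown. Don't assume that outcome, though. The precedent is slim, and some enzymes, including nitric oxide synthase, do attack Nω directly.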